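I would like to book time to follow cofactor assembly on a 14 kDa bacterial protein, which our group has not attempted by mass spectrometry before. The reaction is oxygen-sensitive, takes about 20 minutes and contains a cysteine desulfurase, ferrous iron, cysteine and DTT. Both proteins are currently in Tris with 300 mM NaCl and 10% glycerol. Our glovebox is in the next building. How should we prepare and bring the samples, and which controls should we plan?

Bring the components separately in sealed anaerobic vials and start the reaction beside the instrument, or you will miss much of it on the walk. Book a short trial first, then a full day for native MS.

In the glovebox, exchange both proteins twice into degassed 200 mM ammonium formate, pH 8, since Tris, salt and glycerol spoil the spectra. Avoid the usual ammonium acetate, which inhibits cluster assembly by IscS and IscU, the likely proteins here. Aim for about 200 µL each of 100 µM acceptor protein and 20 µM desulfurase. Before booking, compare assembly in formate and Tris by absorbance at 456 nm or CD, because formate can also slow it and other proteins may differ. If yours is too slow, react in Tris and rapidly desalt timed aliquots anaerobically.

A reasonable starting mixture is 10 µM protein, 0.2 µM desulfurase, 20 µM fresh ferrous iron, 50 µM neutralized cysteine and 2 mM DTT. More enzyme builds up sulfur adducts that obscure assembly. Carry crimped vials and gastight syringes in an airtight jar closed inside the box. Flush the spray line with anaerobic buffer, start with cysteine and record the delay to the first spectrum. A mock trip with reduced methyl viologen will reveal leaks, as it loses its blue color in air.

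Plan for each protein alone, reactions omitting enzyme, iron or cysteine, and three complete runs. Also bring preassembled holo protein, which lets you tune gently and shows whether the cofactor survives transport and spraying.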